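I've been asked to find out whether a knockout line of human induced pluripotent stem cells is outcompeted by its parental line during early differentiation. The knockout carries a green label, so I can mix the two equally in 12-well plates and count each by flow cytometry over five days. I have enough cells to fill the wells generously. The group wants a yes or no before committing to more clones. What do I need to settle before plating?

Seeding density comes first. My instinct is to pack the wells so that the lines have to compete, but that could give me a false no. In differentiating mouse embryonic stem cells, wild-type cells eliminate Bmpr1a−/− cells well when seeded sparsely and less well when crowded. Results differ between labs, and the effect isn't established for human cells or my knockout, so I need to check for it here.

Crowded wells might run out of proline, which the mouse losers' elimination requires. They might instead accumulate protective signals. Neither explanation is proven, and I can choose a density without knowing which applies.

My plan is as follows.

1. I'll borrow the working mouse condition, 40,000 cells of each genotype per well, as a first guess.
2. Around it, I'll seed triplicate 1:1 mixtures at 40,000, 80,000, 160,000 and 320,000 total cells per well.
3. Each density gets monocultures of both lines at the same total. These will also tell me whether my human cells tolerate sparse plating.
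4. I'll change the medium daily in every well, using the same volume. I won't add proline, since an extra 0.5 mM kills even wild-type mouse cells grown alone.
5. I'll count both genotypes on days three, four and five. Competition only appears from day three in the mouse system, and my timing may differ.
6. I'll calculate knockout expansion as final divided by seeded knockout number, then divide the coculture value by the matched monoculture value. A ratio clearly below one indicates elimination.

A ratio that climbs with density would show that crowding weakens elimination, without telling me why. In that case I'll use a lower density at which the monocultures stay healthy. If it stays low or falls, I'll keep a density that works. If it sits near one everywhere, I'll check differentiation, the medium and a known loser before giving the group a no.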